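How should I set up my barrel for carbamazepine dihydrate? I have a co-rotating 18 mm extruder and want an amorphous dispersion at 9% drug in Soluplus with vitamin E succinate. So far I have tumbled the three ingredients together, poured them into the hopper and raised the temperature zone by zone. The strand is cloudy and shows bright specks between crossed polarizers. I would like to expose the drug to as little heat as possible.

Best answer: Give the dihydrate its own feeder and add it to polymer that is already molten. Melt 70:30 Soluplus and vitamin E succinate upstream at 140 °C, cool it to about 60 °C, and introduce the drug immediately before a 90° kneading block.

Losing water at 40–80 °C can leave the drug briefly disordered, but it recrystallizes at about 85–90 °C. In your tumbled blend, both can happen before the polymer flows well enough to take it up. Check that your batch shows the recrystallization exotherm by calorimetry, since not every preparation does.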